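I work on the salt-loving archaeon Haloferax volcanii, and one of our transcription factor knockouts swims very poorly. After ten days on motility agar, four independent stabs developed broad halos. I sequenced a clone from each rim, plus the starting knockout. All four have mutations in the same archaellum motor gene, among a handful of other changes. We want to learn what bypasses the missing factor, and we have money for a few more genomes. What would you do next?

Sequence your wild-type parent and rim clones from at least two independent wild-type stabs, grown identically for ten days. Motility agar can select faster spreading in healthy cells, so the motor mutations might have arisen without your knockout.

Subtract parental variants and treat genes hit in both backgrounds as probable plate adaptations. If the controls lack motor mutations, check that gene in additional independent rims. Then look for a common pathway among the knockout-specific changes, even if each gene appears only once. Rebuild candidates in the original knockout before claiming a bypass.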